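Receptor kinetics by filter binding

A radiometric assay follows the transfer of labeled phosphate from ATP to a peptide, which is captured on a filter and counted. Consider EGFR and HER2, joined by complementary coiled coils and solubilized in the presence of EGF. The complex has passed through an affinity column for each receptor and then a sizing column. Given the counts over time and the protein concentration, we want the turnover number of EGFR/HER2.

Measure composition first, because even this purification can leave roughly one EGFR homodimer per heterodimer, and the filter collects product from both. Evidence for that proportion is limited, so determine your own EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only these dimers present, the heterodimer fraction is f = 2/(R + 1). Assay EGFR homodimers identically. Assuming independent contributions, heterodimer turnover is [observed turnover − (1 − f) × homodimer turnover]/f. Cross-check by replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers while sparing HER2 binding and phosphorylation. This variant is unvalidated for kinetics, so measure its composition too.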